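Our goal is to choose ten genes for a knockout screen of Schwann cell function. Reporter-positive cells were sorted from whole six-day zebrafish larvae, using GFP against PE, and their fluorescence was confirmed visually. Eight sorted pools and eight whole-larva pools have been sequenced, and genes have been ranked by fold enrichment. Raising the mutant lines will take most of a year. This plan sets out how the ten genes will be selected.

A sorted library contains RNA from everything that passed the gate. At six days, that can include digestive cells that autofluoresce or weakly express the reporter. They can look convincingly green, and they can recur in every replicate.

For a gene confined to one cell type, enrichment is roughly (s·x + b)/(r·x + b), where s and r are that type's fractions of sorted and reference RNA, x is expression within it, and b is the pseudocount. Pancreatic enzymes are abundant enough to approach s/r, while modest Schwann cell transcripts are pulled towards one. Taking the top ten, even after removing stress genes, could therefore commit us to a year of digestive mutants.

1. We will first assign the leading genes to tissues. Any block from one foreign organ will be withheld, and genes covarying with it across pools will be flagged.
2. We will locate established Schwann cell markers with restricted expression and draw candidates down to their ranks, however far that is. Weak enrichment of a widely expressed gene will not count as absence.
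3. We will stain about forty candidates from across that range by in situ hybridization in intact larvae, allowing for most to be inconclusive or nonspecific. Stress-like candidates will be checked before rejection. Sorted-RNA qPCR cannot substitute, because it shares any contamination.
4. Only genes seen in Schwann cells will advance to knockout.

Before any further collection, we will pass reporter-negative siblings through the same gate. Their positive-event rate divided by the transgenic rate estimates the autofluorescent fraction, and an appreciable value will prompt tighter gating. We will also image the viscera and test a pilot sort for elastase, trypsin and chymotrypsinogen by qPCR. If these are enriched, we will remove the viscera or require a second label. These precautions are reasoned but unproven, so we will repeat the qPCR to see whether they helped.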